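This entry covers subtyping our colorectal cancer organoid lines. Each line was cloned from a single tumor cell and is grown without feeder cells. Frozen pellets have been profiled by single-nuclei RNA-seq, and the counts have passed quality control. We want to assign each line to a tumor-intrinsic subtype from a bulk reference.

The usual first move is to sum all nuclei, and here that is right.

1. Pool every nucleus per line. Restricting to neoplastic nuclei matters in tissue, where unevenly recovered normal cells can pull a profile toward another subtype. These clonal, feeder-free cultures contain no normal cells to remove.
2. Normalize to the reference, correct platform offsets and assign subtypes as usual, since nuclear and bulk measurements still differ.
3. Compare a few calls with bulk RNA from the same lines, because success in transferring bulk labels varies between labs.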